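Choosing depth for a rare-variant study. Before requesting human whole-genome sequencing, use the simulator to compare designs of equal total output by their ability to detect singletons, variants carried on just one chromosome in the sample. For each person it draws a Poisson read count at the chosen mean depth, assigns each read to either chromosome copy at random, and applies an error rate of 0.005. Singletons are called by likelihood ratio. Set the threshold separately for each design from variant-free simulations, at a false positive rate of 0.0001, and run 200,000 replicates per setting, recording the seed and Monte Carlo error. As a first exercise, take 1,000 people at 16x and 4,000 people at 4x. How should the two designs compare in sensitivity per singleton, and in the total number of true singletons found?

Let's put signal beside noise. A carrier averages eight variant reads at 16x and two at 4x. Taking errors as flips to the other allele, each noncarrier averages 0.08 or 0.02 false reads.

We don't know who the carrier is, so a false positive rate of 0.0001 per site allows only about one in ten million per person at 16x, and one in forty million at 4x. That demands roughly four or five variant reads at 16x and usually four at 4x. The threshold barely falls while the signal drops fourfold, giving rough sensitivities of 94% and 15 to 17%.

Could the extra people make up for that? They would need to supply nearly six times as many singletons. Four times the people supplies at most about four times as many, and really fewer, because some variants recur and stop being singletons.

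So we expect 1,000 people at 16x to win on both measures, by about sixfold in sensitivity and roughly 1.5-fold or more in true singletons found. Even with equal singletons per person, we get about 940 against 640 in relative units. For absolute totals, we multiply each simulated sensitivity by the singleton count expected at that sample size.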